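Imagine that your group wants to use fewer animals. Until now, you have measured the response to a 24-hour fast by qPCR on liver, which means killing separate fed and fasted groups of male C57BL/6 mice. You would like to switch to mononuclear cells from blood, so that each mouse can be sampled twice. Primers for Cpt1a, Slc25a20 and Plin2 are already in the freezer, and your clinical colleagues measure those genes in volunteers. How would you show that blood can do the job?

Choose Srebf1, Insig1 and Scd1 as your readout, and look for a decrease. When insulin falls, the lipid synthesis program run by SREBP-1 is turned down, and these three genes follow it in both mouse liver and blood mononuclear cells.

Why not use the primers in the freezer? Fasting releases fatty acids, fatty acids activate PPARα, and those targets do climb in your colleagues' volunteers. Yet in the mouse blood cells at 24 hours, Cpt1a and Slc25a20 do not clearly climb, and Plin2 actually goes down. We do not know why. You could abandon a workable assay on that result. Nor can you borrow just any liver marker, since Lpcat1, for example, rises in liver without rising in these cells.

So bleed the mice well fed, then bleed them fasted at the same hour a week later. Subtract the mean reference Ct from each target Ct, and take fasted minus fed to get ΔΔCt. Across the group, 2^(−ΔΔCt) should be below one. The evidence is limited and laboratories disagree, so run a pilot, verified by ketones and weight loss, before giving up liver.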